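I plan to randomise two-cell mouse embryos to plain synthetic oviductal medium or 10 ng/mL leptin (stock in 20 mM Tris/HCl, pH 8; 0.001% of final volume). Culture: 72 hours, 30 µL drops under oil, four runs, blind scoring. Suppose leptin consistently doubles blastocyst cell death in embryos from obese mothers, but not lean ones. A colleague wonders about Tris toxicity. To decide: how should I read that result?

I'll follow the addition from the stock tube. A fraction of 0.001% is a 100,000-fold dilution, so 20 mM Tris becomes 0.2 µM, and the leptin stock must be 1 mg/mL. Each 30 µL drop contains about 6 pmol of Tris and 0.3 ng of leptin.

In the drop, Tris stays in the water, with little tendency to enter the oil. Its uncharged form can enter cells, but toxicity from this kind of weak base is generally a millimolar concern, thousands of times above this dose. It cannot appreciably shift the pH against roughly 25 mM bicarbonate, and its osmotic contribution is negligible. Evaporation under oil is slight, and even halving the drop would give only 0.4 µM. Embryos from obese mothers might be more fragile, so the unaffected lean group does not alone clear the solvent, but they would need an implausibly large increase in sensitivity.

Leptin has more places to go. Some may stick to the plastic or oil interface, and some may be taken up or degraded over 72 hours. Those losses would lower the effective dose similarly for both maternal groups, tending to weaken an effect without creating this pattern.

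Then I follow the embryos to the count. Any that arrest before the blastocyst stage are left out, and dead cells can be engulfed or expelled before scoring. To manufacture a doubling, selection would have to differ substantially between treatments, and nothing given suggests that. Blastocyst rates and total cell numbers alongside the death counts would show it.

I would read the result as leptin at a nominal 10 ng/mL increasing blastocyst cell death in embryos from obese mothers, with maternal obesity altering their susceptibility, supported by a direct test of the diet-by-leptin interaction. Tris at 0.2 µM is not a credible explanation. A matched vehicle is easy to include, but its absence would not undermine that reading.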